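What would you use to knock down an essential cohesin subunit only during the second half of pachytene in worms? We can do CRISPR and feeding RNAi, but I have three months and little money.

I'd use auxin-inducible degradation. Feeding RNAi is too slow and won't remove cohesin already loaded on chromosomes. Tag the endogenous subunit with the minimal AID degron plus a small epitope or GFP, and use a germline TIR1 strain from the CGC, driven by sun-1 or gld-1 regulatory sequences. Injecting directly into that strain saves a cross. Allow four to six weeks for a verified line, and check brood size, embryo viability and male frequency without auxin.

Stage specificity comes from timing, because TIR1 acts throughout the germline. Nuclei slow to roughly 0.7 rows per hour across mid to late pachytene at 20°C, so the usual one row per hour makes exposures too short. Count the rows in pachytene's second half in age-matched gonads, divide by 0.7 and add the depletion lag. Twenty rows takes roughly 30 hours. Score nuclei at the end of pachytene, or chase longer to score them at diakinesis. Cohesin loss could alter the rate, so bracket the exposure by a few hours.

Start with young adults on 1 mM indole-3-acetic acid plates, kept dark, and stain at one, two, four and six hours to establish when the axis signal disappears. Go to 4 mM if it lingers. Include tagged worms on ethanol alone and TIR1-only worms on auxin.

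Check the CGC and published strains first, since an existing degron allele could save you a month. If tagging impairs function, try the other terminus or the partner SMC subunit. TEV cleavage of an engineered kleisin is an alternative, but needs more construction and gonad injections.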